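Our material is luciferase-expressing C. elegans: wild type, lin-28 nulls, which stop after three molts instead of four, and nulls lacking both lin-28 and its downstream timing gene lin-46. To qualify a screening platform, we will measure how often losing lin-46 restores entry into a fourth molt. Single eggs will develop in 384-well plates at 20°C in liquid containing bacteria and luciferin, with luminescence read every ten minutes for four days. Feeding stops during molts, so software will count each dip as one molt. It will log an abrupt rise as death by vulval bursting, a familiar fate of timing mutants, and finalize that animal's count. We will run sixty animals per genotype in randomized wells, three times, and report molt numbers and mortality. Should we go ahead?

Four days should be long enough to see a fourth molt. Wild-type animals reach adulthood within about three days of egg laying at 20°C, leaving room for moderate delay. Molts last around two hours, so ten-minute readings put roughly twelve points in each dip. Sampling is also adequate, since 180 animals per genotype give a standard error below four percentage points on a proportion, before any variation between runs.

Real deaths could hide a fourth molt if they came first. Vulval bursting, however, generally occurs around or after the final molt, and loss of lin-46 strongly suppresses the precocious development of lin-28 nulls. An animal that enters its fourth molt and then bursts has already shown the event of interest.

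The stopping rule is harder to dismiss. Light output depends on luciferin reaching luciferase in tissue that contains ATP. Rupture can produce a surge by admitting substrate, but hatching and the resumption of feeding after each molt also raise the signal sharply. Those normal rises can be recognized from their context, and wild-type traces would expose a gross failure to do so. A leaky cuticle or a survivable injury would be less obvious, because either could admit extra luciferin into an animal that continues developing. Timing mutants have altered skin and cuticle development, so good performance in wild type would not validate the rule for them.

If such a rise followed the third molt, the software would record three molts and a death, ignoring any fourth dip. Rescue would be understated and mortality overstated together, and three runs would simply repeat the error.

Reading the whole trace would fix that only if a fourth dip exists. An injury caused by molting could conceivably mask the very pause being counted, so a flagged animal needs a diagnosis beyond alive or dead.

Nothing in the plan reveals whether this occurs, but limited experimental evidence from the double mutant indicates that it does. A sizable fraction fail to shed the pharyngeal cuticle during the fourth molt, sometimes partly tearing out the pharynx, and give a sharp rise with no dip. The reason for the brightening is not established. The defect appears in liquid culture, so inspecting worms on agar would be falsely reassuring.

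The experiment should proceed only with revised scoring, because the present rule is likely to miss many rescued animals. Stop an initial run after the rises, retrieve the flagged worms, and examine both head and vulva by differential interference contrast microscopy. Score three dips plus confirmed shedding failure as entry into a defective fourth molt, listed apart from completed molts, and reserve bursting for visible vulval rupture.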